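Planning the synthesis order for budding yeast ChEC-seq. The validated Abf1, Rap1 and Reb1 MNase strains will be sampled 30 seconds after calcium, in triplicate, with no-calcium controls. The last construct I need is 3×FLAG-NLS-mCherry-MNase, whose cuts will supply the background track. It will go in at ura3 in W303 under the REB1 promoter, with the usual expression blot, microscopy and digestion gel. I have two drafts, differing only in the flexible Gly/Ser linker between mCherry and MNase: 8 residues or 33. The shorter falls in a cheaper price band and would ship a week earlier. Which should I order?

Linker length matters in my Abf1, Rap1 and Reb1 fusions because the factor sits on its site and the tether sets which DNA the nuclease can reach. Does that carry over here? This protein should enter the nucleus, diffuse, and cut whatever accessible DNA it meets once calcium arrives. Since mCherry has no binding site to anchor it, another 25 residues would extend its reach from no particular position. There is no geometry that I need to match to the factor strains.

Could eight residues crowd the enzyme against the mCherry barrel? Both domains fold independently, and mCherry's own flexible C-terminal tail adds slack. MNase is small and tolerates fusion well. A modest change in activity would mostly alter how much cutting occurs in 30 seconds, which my digestion gel will show, while the preference for exposed, AT-rich DNA belongs to the nuclease itself.

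Then there is whether the protein stays in the nucleus through permeabilisation. Both versions come to roughly 50 kDa, differ by less than 2 kDa and carry the same NLS. Glycine and serine add no charge, so I expect similar import, leakage and nonspecific contact with chromatin. The promoter and integration site are also identical, giving me no reason to expect a meaningful difference in dose.

Proteolysis could separate MNase from its tags, leaving an active fragment that neither fluorescence nor FLAG would locate. If anything, the longer unstructured linker offers more opportunity for that. Even then, the released enzyme would still be an untargeted nuclease, and substantial clipping would appear as a shortened FLAG band on the blot I already intend to run.

None of this gives the longer draft an advantage worth extra money and a week's wait, and I would be quite surprised if the two backgrounds led to different peak calls. I'll order the 8-residue version and validate it as planned.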